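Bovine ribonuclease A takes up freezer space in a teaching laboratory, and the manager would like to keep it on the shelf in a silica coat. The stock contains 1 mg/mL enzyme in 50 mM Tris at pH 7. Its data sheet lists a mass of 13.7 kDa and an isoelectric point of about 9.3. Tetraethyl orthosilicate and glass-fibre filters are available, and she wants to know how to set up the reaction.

Silica carries negative charge as it grows, and capture probably depends on its attraction to the protein. That would explain why acidic or near-neutral proteins can yield nothing filterable in Tris and are better started in glycine at pH 7.4. This enzyme's isoelectric point lies over two units above the reaction pH, making it positively charged, so the usual Tris buffer is appropriate. Add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mL of stock. After an hour, spin, wash and confirm that little protein remains in the liquids, then scale up.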